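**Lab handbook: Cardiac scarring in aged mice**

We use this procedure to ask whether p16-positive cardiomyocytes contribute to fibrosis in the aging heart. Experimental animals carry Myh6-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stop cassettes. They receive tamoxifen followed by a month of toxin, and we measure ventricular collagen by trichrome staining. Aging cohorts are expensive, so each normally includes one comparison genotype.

A cardiomyocyte-wide driver leaves most of the heart muscle just one stop cassette away from toxin sensitivity.

1. Keep Myh6-DreERT2;DTR littermates lacking p16-CreERT2 as controls. Any leak could scar their hearts too, whereas Dre-negative controls would miss this damage and make ablation look worse.
2. Give them the full tamoxifen and toxin courses, because omitting either conceals the damage.
3. Beforehand, compare collagen in this genotype after tamoxifen, with and without toxin. The concern rests on limited liver evidence and needs checking in heart.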